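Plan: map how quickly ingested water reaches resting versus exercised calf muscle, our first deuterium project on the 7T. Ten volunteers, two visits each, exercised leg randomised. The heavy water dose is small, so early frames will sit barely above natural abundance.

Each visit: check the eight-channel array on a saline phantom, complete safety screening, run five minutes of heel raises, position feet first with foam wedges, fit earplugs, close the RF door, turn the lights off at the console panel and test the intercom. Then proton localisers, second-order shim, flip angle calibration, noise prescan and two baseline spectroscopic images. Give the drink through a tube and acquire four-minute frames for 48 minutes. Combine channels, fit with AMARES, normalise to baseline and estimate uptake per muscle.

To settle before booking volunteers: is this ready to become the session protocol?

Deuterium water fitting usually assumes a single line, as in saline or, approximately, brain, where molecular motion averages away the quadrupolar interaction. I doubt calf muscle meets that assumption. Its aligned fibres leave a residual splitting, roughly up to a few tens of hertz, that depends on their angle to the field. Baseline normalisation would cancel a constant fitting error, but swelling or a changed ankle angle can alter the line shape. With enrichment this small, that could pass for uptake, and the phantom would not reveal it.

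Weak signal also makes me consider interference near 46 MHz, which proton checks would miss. Does the console panel actually remove power from the lighting? It may leave drivers energised, adding noise that could obscure early frames barely above natural abundance. Nothing planned would flag this. The noise prescan would accept it as the normal floor, the phantom check has no quiet reference, and baseline normalisation cannot cancel random noise. Even comparing lights on and off misses interference common to both. Whether this room is affected is unknown, and finding out requires an unpowered circuit.

Before booking, I would record receive-only deuterium noise on the phantom with lights on, panel off and breaker off, three times each, with the door closed and gain and bandwidth fixed. Unless the panel matches breaker-off, isolate the lighting at its breaker every session, once facilities confirm that monitoring, ventilation, intercom and emergency lighting are unaffected. The splitting can be handled in analysis, by allowing a doublet in AMARES and using its total area.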